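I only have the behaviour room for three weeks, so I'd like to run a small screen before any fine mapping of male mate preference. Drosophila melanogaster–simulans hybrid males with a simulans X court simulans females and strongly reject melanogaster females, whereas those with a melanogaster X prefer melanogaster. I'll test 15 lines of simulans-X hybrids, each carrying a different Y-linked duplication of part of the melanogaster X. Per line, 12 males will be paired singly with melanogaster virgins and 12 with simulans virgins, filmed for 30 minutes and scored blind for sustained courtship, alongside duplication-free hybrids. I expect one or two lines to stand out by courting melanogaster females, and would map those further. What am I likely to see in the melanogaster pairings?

The X clearly matters in these hybrids, so searching it makes sense. Twelve males per line is thin for subtle shifts, but if controls almost never court melanogaster, a line where half the males do would show up. So it comes down to whether any one duplication should have an effect that large.

What does a duplication actually change? Your original comparison swaps the whole X, removing the simulans alleles as it supplies the melanogaster ones. Here the entire simulans X stays, and you add one fragment. That fragment has to be sufficient alone and act over its simulans counterpart, and males with a single X tell us nothing about either requirement. Simulans rejection is also an active aversion to the melanogaster female pheromone 7,11-heptacosadiene, and every line keeps whatever X-linked alleles support that aversion. If the melanogaster alleles are recessive, or several separated regions are needed together, no line will switch, even with complete coverage.

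Then there's what else those Y chromosomes bring. The duplicated genes are present at extra dose, which can make already compromised hybrids sluggish. Such chromosomes also often carry visible markers, and if yours include Bar, poorer vision could impair tracking and sustained courtship. Both effects would mostly push courtship down. Your simulans pairings will separate a feeble line from a vigorous one that still rejects melanogaster, so that's covered, but they can't expose a masked preference allele.

Could a single strong, dominant locus still turn up? It could, but the whole-X result gives no particular reason to expect one. And with 180 duplication males meeting melanogaster females, even a 5% background rate gives about nine courters, so a line or two with two or three out of twelve could easily look promising by chance.

I expect, then, little or no sustained courtship of melanogaster females across all 15 lines, much like the duplication-free hybrids, with healthy lines still courting simulans. I'd use the three weeks only as a test for a region that can override rejection by itself, without counting on a line to map. A flat result would not exclude any of those regions from contributing to preference.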